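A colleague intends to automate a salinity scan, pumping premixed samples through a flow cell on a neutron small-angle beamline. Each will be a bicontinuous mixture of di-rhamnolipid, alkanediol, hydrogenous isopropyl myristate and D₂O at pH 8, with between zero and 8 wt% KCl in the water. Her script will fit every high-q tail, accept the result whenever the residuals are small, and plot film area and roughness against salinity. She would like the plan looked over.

The acceptance rule needs replacing. Di-rhamnolipid microemulsions give unusually low roughness t, and an area per volume S/V roughly 10–50% above what the domain size implies, even when the Porod fit is good. Small residuals would let those numbers through as film properties.

The script's main output should be the period d and correlation length ξ from a separate Teubner–Strey fit to the peak. Strong scatterers, notably the salt-free sample, need a multiple-scattering correction, or ξ will come out too low.

For the tails, it should draw q⁴exp(q²t²)I against q so that she can look for a plateau. Without salt at pH 8, a broad shoulder replaces the Porod region, so that point gets no t or S/V. The salted samples retain traces of it at the highest q, and their values belong in columns headed "apparent". Beside them should go 14φ(1−φ)/d, with φ the oil share of oil plus water, as a rough comparison and never a correction.

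I would approve the run once the salinity plot shows d and ξ.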